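Proteasome inhibition is meant to reveal whether a protein is being destroyed, by letting it accumulate. However, long, heavy MG132 treatment can lower an introduced protein, because its messenger RNA falls for unknown reasons. The amount then says little about destruction.

Resazurin is meant to count cells through their conversion of dye. In hormone-deprived prostate cancer monolayers, anti-androgens can raise the signal without adding cells, probably by increasing conversion per cell. Each drug alters the making of its own readout.

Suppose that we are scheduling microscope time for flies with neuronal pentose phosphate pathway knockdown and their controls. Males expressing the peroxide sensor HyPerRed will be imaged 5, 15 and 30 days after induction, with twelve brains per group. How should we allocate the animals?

The schedule relies on perturbed neurons maintaining their own reporter, so signal could change independently of peroxide. Knockdown corresponds to the drugs, and working sensor to the transcript or dye conversion. Here, limited evidence points to loss, making the oldest knockdowns seem least stressed.

Lasting redox disruption can darken sensors more than ageing does, and extra replicates cannot correct that. Allocate flies of each genotype and age to a response test, starting from the larval conditions of 600 µM peroxide followed by 10 mM pyruvate. Book comparisons only where every group responds. Reserve a separate late cohort for 4-hydroxynonenal staining, divided by N-cadherin, which measures lipid damage without the sensor.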